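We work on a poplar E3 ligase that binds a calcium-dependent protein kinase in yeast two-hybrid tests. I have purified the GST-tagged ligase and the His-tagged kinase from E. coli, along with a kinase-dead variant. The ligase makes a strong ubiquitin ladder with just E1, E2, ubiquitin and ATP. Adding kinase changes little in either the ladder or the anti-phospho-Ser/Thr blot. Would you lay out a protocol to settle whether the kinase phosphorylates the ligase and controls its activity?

Results like these can arise while the protein is still inside the bacterium. E. coli has Ser/Thr kinases that may modify a ligase, occupy its target sites and activate it. Your kinase would then seem to do nothing, just as an irrelevant kinase would. The evidence for this is narrow and qualitative, so use these steps to distinguish the possibilities.

1. Dialyze the ligase against 1,000 volumes of 20 mM MOPS pH 7.5 and 1 mM DTT, with salt if needed for solubility. Set some aside untreated.

2. Make the dephosphorylated baseline, which is the step that matters most. Incubate ligase with lambda phosphatase in its buffer plus 1 mM MnCl₂ for two hours at 30°C. Titrate the dose until the phospho-signal levels off. Take a mock sample without phosphatase through everything.

3. Repurify on glutathione resin to remove the phosphatase. Alternatively, add orthovanadate to every sample once you know that the downstream enzymes tolerate it. Avoid heat and EDTA if the ligase binds zinc.

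4. Incubate stripped ligase with active or dead kinase for one hour at 30°C in 50 mM HEPES pH 7.9, 1 mM DTT, 0.2 mM ATP and 10 mM MnCl₂ or the kinase's preferred metal. Include the calcium that your kinase needs.

5. Blot the untreated, mock, stripped and kinase-treated samples, and divide each phospho-signal by its GST signal.

6. Assay equal amounts of ligase for auto-ubiquitination. Probe for the kinase too, since its ubiquitination would inflate the ladder.

If phosphatase lowers signal and activity and only active kinase brings them back, phosphorylation probably promotes activity. Without that rescue, the loss could be damage. If activity persists after verified stripping, phosphate is dispensable in this assay. If the signal will not fall, suspect nonspecific antibody binding or buried sites. Map and mutate the sites before claiming a strict requirement, and test regulation in poplar separately.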